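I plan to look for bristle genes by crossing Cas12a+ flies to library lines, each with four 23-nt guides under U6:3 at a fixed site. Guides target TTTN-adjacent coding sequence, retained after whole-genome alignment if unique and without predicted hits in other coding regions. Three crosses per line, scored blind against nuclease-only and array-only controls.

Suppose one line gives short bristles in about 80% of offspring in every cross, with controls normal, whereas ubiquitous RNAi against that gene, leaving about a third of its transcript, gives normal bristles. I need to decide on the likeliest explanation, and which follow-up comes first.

The two methods remove different amounts of function. Four guides can disrupt both alleles in many bristle precursors, whereas a third of the normal transcript often supplies enough protein. The negative RNAi result is therefore weak evidence against the gene.

An off-target mutation could also be reproducible and absent from both controls. However, Cas12a is fairly intolerant of mismatches, and these guides were screened for uniqueness. An unpredicted site would have to be cut efficiently, usually on both alleles, and happen to affect bristles. That is unlikely to explain 80% penetrance.

Cutting could also delete neighbouring DNA, which matters because losing one copy of many ribosomal protein genes shortens bristles. Large losses are generally minority outcomes, however, so this becomes a serious alternative mainly if such a Minute gene lies very close by, which the genome map will show.

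The likeliest explanation is a real requirement for the gene in bristle growth, missed by partial knockdown. The first follow-up should be a second array with non-overlapping guides against the same gene, which should reproduce the short bristles. Rescue with a guide-resistant transgene can then confirm the assignment.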